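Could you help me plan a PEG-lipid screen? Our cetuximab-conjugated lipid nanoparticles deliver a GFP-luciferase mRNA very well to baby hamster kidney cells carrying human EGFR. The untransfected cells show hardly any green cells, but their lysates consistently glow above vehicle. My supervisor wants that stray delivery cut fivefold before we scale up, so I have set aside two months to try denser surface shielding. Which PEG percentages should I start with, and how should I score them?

First, find out whether free cetuximab removes the signal in your untransfected cells. They may not be EGFR-negative. Cetuximab is known for missing the mouse receptor, but hamster kidney cells can support blockable delivery at roughly a hundredth of the human-EGFR level, probably through their own EGFR. If that is your signal, extra PEG might lower it only by weakening the targeting you want.

1. Plate both lines with your current formulation in mind, allowing replicate wells for vehicle, particles, and particles plus cetuximab.
2. Add cetuximab an hour before the particles and keep it there throughout. Try 80 µg/mL with concentrations on either side, and use one beyond which inhibition no longer increases.
3. Include an isotype antibody as a mock blocker, which should change nothing. Also include particles conjugated to an irrelevant antibody, which blocked wells should approach.
4. Read luciferase, since counting green cells can hide an effect this small. Normalize to protein and subtract each line's vehicle value.
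5. With U as the unblocked value and B as the blocked value, calculate U − B and (U − B)/U for each line. These are the amount and fraction of receptor-dependent delivery. The transfected line's background is its own B.
6. Stain the untransfected cells with cetuximab. Staining plus blocking points to hamster EGFR, although proof takes a knockdown or knockout.

Then decide on the screen. If blocking reproducibly removes four fifths or more of the parental signal, nonspecific delivery already meets your supervisor's goal. If it removes little, shielding is worth testing. Bracket your present PEG content and favor formulations that lower B while preserving U − B in the transfected line.

Either outcome is possible. The hamster evidence comes from one lineage and a different type of agent, without genetic confirmation, and lipid nanoparticles may have more nonspecific uptake.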